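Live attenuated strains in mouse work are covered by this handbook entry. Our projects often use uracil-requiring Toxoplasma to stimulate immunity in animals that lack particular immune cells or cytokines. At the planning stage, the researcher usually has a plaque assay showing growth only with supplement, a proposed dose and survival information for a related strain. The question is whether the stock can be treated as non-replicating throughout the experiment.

Plaques appear only after repeated rounds of division and host cell lysis, so a blank monolayer shows only that growth without uracil is poor or absent. Traces of uracil may still support division without reversion. Related strains also differ: ΔompdcΔup starts near 1 µM, while cps1-1 needs roughly thirty times more. Expect a million intraperitoneal ΔompdcΔup to expand about tenfold in Rag1−/− mice and be lethal within two to three weeks.

1. Run your stock beside an auxotroph the intended host tolerates. This comparison matters most, because no safe cutoff has been validated.
2. Filter newly released tachyzoites and wash twice, so that leftover uracil cannot distort the result.
3. Infect fibroblasts for one hour without uracil at a multiplicity of 0.1, then rinse to synchronize infection.
4. Supply duplicate cultures with zero uracil or doubling concentrations from 0.25 to 512 µM, since strains separate between the extremes.
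5. Count parasites in 50 random vacuoles per culture at 32 hours, in three independent experiments. Direct counts reveal growth too slight to form plaques.
6. Plot the means and locate the first rise above the zero control and the plateau, extending the range if needed. Onset at low micromolar levels, or far below the reference, means you should assume replication in mice. Use the more stringent strain when non-replication is essential.
7. Pilot your dose and genotype for at least four weeks with wild-type controls and humane endpoints. Count extracellular parasites and infected cells through day 12, because expansion starts late. Net doublings equal log2(recovered/inoculated).
8. Reculture recovered parasites with and without uracil. Continued dependence after expansion points to rescue.
9. Measure serum IFN-γ, IL-12 and IL-10, because inflammation may kill even at low burdens.

Host uracil is the likely cause of this growth, but that is unproven. The evidence is limited to high intraperitoneal doses in C57BL/6-background mice, so measure each new combination yourself.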